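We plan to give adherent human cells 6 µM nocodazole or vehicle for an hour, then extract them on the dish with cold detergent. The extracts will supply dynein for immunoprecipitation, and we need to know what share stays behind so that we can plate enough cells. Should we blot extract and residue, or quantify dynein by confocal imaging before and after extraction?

A residue band pools protein from every structure that survives detergent, which misleads whenever the sum is credited to just one of them. With nocodazole, residual dynein can rise as tubulin falls, apparently because it moves to the nuclear envelope. Anyone reading that band as microtubule binding would go wrong.

You, however, are deciding how many cells to plate. Dynein held on a nucleus is just as absent from your extract as dynein held on a microtubule, so the sum is exactly what you need.

Use the blot. Dissolve each residue in 8 M urea, load equal cell equivalents of extract and residue, and divide the residue signal by their combined signal for each treatment.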